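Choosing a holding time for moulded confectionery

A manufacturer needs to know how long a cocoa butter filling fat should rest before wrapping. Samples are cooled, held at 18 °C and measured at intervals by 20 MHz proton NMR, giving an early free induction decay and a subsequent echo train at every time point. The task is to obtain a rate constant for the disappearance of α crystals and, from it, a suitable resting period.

A hasty analysis can show α levelling off well above zero, distorting the rate constant and prescribing a needlessly long rest. When each phase receives one function, growing β/β′ crystals probably feed their poorly fitted signal into the α Gaussian.

The fractions must therefore be settled before the kinetics. Decompose each joined FID-CPMG record by non-negative least squares on preset grids. Admit Gaussians, exp[−½(t/T)²], as α only for T = 11–13 µs. Describe β/β′ with two pooled families: exponentials of 17–45 µs, and exp[−½(Bt)²]·sin(At)/(At) with A = 0.145–0.190 rad/µs. Hold B at the value that best fits well-tempered butter, typically 0.060–0.067 µs⁻¹. Include exponentials for semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).

Next, plot α amplitude over total amplitude against resting time. If the decline is first order, fit its rate constant k; a tenfold reduction then takes ln(10)/k.

Because the fractions are approximate and a false floor of several percent can persist, the final points deserve little weight. Diffraction should confirm that α has gone at the chosen wrapping time.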